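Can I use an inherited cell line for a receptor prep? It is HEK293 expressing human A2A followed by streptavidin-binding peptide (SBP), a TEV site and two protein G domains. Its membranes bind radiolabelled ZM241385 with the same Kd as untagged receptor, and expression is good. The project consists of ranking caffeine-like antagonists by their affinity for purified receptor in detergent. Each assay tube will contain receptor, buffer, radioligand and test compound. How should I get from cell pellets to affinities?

Best answer: A hasty verdict would reject this line and cost you weeks of needless cloning. A bulky C-terminal protein G/SBP cassette is a problem when A2A has to signal, because it weakens agonist potency for cAMP, probably by hindering Gs coupling. Such work calls for an N-terminal tag. Your tubes contain neither agonist nor G protein, and you are measuring antagonist affinity, which your construct retains. Keep the line and purify as usual.

1. Prepare membranes in the cold with protease inhibitors and measure their protein content. Carry untransfected cells through the same procedure as a background control.
2. Solubilise in 0.1–0.5% dodecyl maltoside, using 4 to 8 mg of detergent per mg of protein.
3. Spin out insoluble material and dilute the supernatant to 0.1–0.2% detergent. Keep detergent in all later buffers.
4. Capture on IgG beads, wash, and release with TEV protease. Your cassette order leaves SBP attached to the receptor.
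5. Capture the released material on streptavidin, wash, and elute with biotin.
6. Run ZM241385 saturation binding on the eluate, defining nonspecific binding with an excess of unlabelled antagonist. This gives the Kd in detergent and the amount of active receptor. Total protein would overestimate that amount, because some receptor will be immature or will have unfolded during extraction.
7. Titrate each compound against a fixed radioligand concentration. Allow binding to reach equilibrium, keep bound radioligand below about a tenth of the total, and confirm that control binding is stable throughout the incubation.
8. Fit each IC50. For competitive binding, calculate Ki = IC50/(1 + [L]/Kd), where [L] is the free radioligand concentration and Kd comes from step 6.

Repeat with independent preparations, rank the compounds by Ki, and report the values as antagonist affinities in detergent.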